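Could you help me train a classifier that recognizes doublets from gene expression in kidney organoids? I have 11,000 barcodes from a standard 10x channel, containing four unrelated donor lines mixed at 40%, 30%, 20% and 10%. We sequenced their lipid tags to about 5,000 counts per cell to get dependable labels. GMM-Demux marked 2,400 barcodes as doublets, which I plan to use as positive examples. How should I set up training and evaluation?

Repair the labels before training, because most of those positives may be single cells. GMM-Demux, like HTODemux, can overcall doublets when tag depth reaches the thousands. A test set with the same faulty labels would not tell you whether the model recognizes real doublets.

1. Work out how many positives are plausible. At 0.8% per 1,000 recovered cells, your total rate is about 8.8%. Tags detect the fraction 1 − (0.4² + 0.3² + 0.2² + 0.1²) = 0.70 of those. That predicts about 6.2%, or 680 barcodes, against your 2,400.

2. Relabel with CellBouncer's demux_tags or with deMULTIplex2. Both are better choices at this depth. Buy no further reads, as around 100 counts per cell generally serves for a clean library.

3. Test whether depth explains the excess. Keep 0.1%, 0.5%, 2%, 10% and 50% of tag reads, with three random draws each. Run GMM-Demux and the new caller on the same barcodes throughout, including the complete data, and watch for calls rising above 6.2%. The effect is not widely documented, so I can't tell you where it will start.

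4. Run several genotype demultiplexers and score each tag caller's precision and recall against their consensus. A supposed mixture of two lines that has only one genotype should not be a positive example.

5. Inspect the new labels for too few doublets or too many unassigned cells. With hashSolo, or hashedDrops at confident.min=0.5, true doublets can leak into your singlet class. Default hashedDrops can instead withhold good cells. If you are tied to GMM-Demux, thin its input or tighten its threshold and repeat these checks.

6. Train on barcodes where tags and genotypes agree, and evaluate precision and recall on held-out cells, ideally from another channel. Doublets within one line escape both methods, so some apparent false positives from your classifier will be real.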